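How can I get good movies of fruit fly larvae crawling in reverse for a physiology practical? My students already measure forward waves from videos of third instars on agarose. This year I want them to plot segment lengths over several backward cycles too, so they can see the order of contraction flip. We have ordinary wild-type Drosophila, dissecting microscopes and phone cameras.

Larvae rarely make more than two backward waves in a row on their own, so you need a lasting stimulus, which a poke cannot provide. Tie one filament of dental floss around the thorax, just tightly enough to dent it without cutting, and film with the tie still on. Expect runs of 3–10 backward waves, and choose straight ones for plotting. Rehearse before class, since the right tension is not well documented. Have students measure only the abdomen and call the behavior constriction-induced, as its speed may differ from natural reversal.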